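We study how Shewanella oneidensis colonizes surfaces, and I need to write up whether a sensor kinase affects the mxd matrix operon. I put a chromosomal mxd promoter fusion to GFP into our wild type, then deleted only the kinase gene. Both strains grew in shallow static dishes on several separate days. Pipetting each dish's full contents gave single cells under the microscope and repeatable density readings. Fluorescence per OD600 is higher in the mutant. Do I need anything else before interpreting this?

You can analyze the pair you have. Extra strains become necessary when someone has removed a matrix biosynthesis gene to keep cultures from clumping. That can change how the promoter responds to a regulator, so the effect must then be measured with the pathway intact too. Your only deletion is the kinase, and your harvests separate into single cells. You already have the relevant background and a usable density measurement.

Subtract the medium blank from fluorescence and OD600, and confirm that both readings are within the instrument's linear range. Divide fluorescence by density, then subtract the corresponding value for cells without the reporter. Average technical replicates so that each strain contributes one value per day. Run a paired t test on the log values, pairing by day, and give both the fold change and the absolute difference with confidence intervals.

If the increase holds, report that losing the kinase raises mxd promoter activity under your static conditions. As with any knockout, complementation will tie the effect to that gene.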